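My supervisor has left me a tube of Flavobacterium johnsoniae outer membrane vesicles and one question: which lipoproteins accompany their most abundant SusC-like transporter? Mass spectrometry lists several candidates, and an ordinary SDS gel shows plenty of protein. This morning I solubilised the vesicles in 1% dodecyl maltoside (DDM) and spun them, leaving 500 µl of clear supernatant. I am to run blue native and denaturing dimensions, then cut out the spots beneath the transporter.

I could add dye now, but a clear extract can still streak so badly that nothing lines up. Dissolved membrane lipid is the suspect, and neither respinning nor desalting is likely to shift it.

Instead I'll make 400 µl up to 4 ml with cold native buffer containing 0.5% DDM, then reduce it to 400 µl on a 100 kDa regenerated cellulose filter, starting with short spins at 3,000 × g. That pore size should keep my complex without piling up micelles. Half will get another wash, using 0.1% DDM.

After a fresh protein assay, I'll run equal amounts of both beside the untouched extract, adding G-250 last at one part dye to four parts detergent by mass. I want that comparison because the benefit has only been judged by eye in one species.

I'll cut spots from the least-washed sample that resolves well, after checking for target in the filtrate and for newly formed subcomplexes. If all three streak, a glycerol gradient with detergent comes next.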